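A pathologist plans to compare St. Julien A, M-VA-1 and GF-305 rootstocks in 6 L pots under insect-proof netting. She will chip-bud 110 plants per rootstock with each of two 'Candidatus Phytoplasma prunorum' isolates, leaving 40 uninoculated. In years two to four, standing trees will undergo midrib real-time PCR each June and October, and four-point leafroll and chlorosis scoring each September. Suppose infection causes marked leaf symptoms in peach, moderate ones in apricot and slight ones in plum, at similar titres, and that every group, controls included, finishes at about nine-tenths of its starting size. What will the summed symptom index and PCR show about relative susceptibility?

Scoring only standing trees could mislead if infection killed the most sensitive ones, and this phytoplasma can kill apricot and peach. For that to distort her comparison, however, inoculated groups would need appreciably more deaths than their controls, probably differing among rootstocks. Here every group loses about a tenth, roughly 11 of 110 inoculated plants and 4 of 40 controls, which points to background attrition. A few disease deaths could hide within those numbers, but they could not turn slight symptoms in nine-tenths of the plums into marked ones. Similar survival also keeps the summed scores comparable among inoculated groups, although she should express them per tree when comparing with the smaller control groups.

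You might also wonder whether patchy distribution and seasonal changes in the phytoplasma could obscure differences in titre. They can affect a single midrib sample, but June and October testing over three years makes a large, persistent difference unlikely to escape notice.

She should therefore find the highest symptom index in GF-305 peach, an intermediate one in M-VA-1 apricot and the lowest in St. Julien A plum. PCR will show similar titres in infected trees of all three, with controls remaining negative. The index gives a fair ranking of susceptibility to leaf disease under these conditions, and PCR shows that the plum's mild response reflects tolerance, since it supports just as much phytoplasma. A nearly healthy-looking St. Julien A could therefore still be a source of infection.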